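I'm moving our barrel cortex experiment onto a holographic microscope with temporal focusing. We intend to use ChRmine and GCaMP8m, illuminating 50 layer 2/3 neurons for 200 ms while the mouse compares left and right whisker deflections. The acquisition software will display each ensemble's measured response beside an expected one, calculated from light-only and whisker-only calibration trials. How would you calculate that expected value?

Give the software a separate expectation for each tuning class. With GCaMP6s, soma-targeted C1V1 and 30 barrel cortex targets, contralateral-preferring targets add light and bilateral touch linearly on average, whereas untuned and ipsilateral-preferring ones come in about 0.1 ΔF/F low. A shared correction there underpredicts the cells that the whiskers drive best. Neither the pattern nor its size is established for your opsin, indicator, timing or ensemble size, so use it as a starting point and calibrate.

1. Randomly mix light-only, bilateral-only, combined and blank trials at about 15% each, leaving 40% for unilateral deflections.
2. Keep the targets that light activates, and assign side preference with a rank-sum test on contralateral versus ipsilateral trials at p < 0.05.
3. For each class, calculate D as the light-only mean plus the bilateral-only mean minus the combined mean. Do this over a few sessions, at working power and one lower power.
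4. Measure the loss in untargeted whisker-responsive cells separately, with a fifth as your first guess.

If D is near zero only in well-driven contralateral targets, display the plain sum for them and the sum minus your own D for the other targets.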